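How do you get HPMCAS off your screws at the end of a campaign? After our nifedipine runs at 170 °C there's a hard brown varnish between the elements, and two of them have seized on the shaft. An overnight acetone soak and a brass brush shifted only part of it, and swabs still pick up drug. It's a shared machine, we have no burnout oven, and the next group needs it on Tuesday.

Switch to a warm alkaline soak. HPMCAS is an enteric polymer, so it ionizes and dissolves in base, even when baking has left it resistant to acetone. Use 2 to 5% sodium carbonate with a little detergent, or an inhibited alkaline equipment cleaner, at 60 to 70 °C for two to four hours. Brush off the swollen layer every half hour, and sonicate the loose elements if you can.

If the varnish barely softens after an hour, move to 1 to 2% sodium hydroxide at 50 to 60 °C, wearing gloves and a face shield. Check compatibility with the screw maker, and keep aluminum and brass out of both baths. Rinse thoroughly and dry immediately, since tool steel rusts quickly.

For the seized pair, photograph the screw configuration, remove the free elements and soak that end of the shaft overnight. Liquid penetrates splines slowly, so you may still need heat. With the shaft rinsed, dry and well away from acetone, warm the elements to 180 to 200 °C with a heat gun and push them off hot, one at a time, using the maker's puller or a brass drift. Avoid torches and twisting, which can ruin the temper or the splines.

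The positive swabs most likely come from nifedipine trapped in the varnish, so get to bare metal before a final acetone or methanol wipe. Then swab the splines, element faces, barrel, vent and die against your carryover limit. Protect the samples from light and look for the nitroso and nitro pyridine degradants too, as loss of the parent peak alone doesn't prove cleanliness.

Start today, and call the manufacturer or a screw-cleaning service as a backup. If two rounds of soaking and heating fail, send the shaft out and borrow a set for Tuesday.

Next time, purge while hot with a pharmaceutical purging compound, strip the screws immediately, and reassemble with a thin film of approved food-grade, high-temperature anti-seize on the splines.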